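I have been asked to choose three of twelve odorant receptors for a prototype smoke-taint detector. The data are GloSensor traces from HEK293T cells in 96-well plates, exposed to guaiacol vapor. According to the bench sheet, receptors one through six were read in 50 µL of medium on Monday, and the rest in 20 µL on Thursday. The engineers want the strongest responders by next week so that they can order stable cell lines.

Sorting these peaks would favor Monday's receptors. I might have guessed that Thursday's had the advantage, with less liquid for vapor to cross, but shallow medium actually suppresses the signal. An equally good receptor could look about threefold weaker at 20 µL. That factor is too thinly supported to use as a correction for this panel. I will rerun all twelve together with 50 µL in every well, subtract each receptor's unstimulated trace, and rank the resulting peaks. The order should wait, or we could discard our best candidate.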